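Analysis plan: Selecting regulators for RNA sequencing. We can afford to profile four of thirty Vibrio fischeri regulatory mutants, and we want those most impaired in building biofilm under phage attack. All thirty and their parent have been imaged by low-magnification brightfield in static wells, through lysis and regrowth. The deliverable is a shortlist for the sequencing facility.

The shortlist depends on what we count as biofilm. Lysed cultures of matrix-poor strains can contain large aggregates, so total dark signal could make the most impaired mutants look normal and eliminate our best candidates.

Before ranking, we will image a mutant lacking matrix synthesis genes, with and without phage, beside the parent for the full duration. Aggregation is not established for this host and phage, so this control will decide whether filtering is needed.

All images will be segmented identically. If the infected null produces objects larger than mature parental colonies, we will place a maximum area between them and apply it throughout. Biomass will be the summed inverted intensity of retained objects, with aggregates tabulated separately. Overlapping sizes or confluent growth will require matrix labeling instead.

In reserved wells, the infected null must score near zero, while merged parental colonies and small mutant colonies must be retained. We will then rank mutants by biomass relative to the parent, check stability at nearby cutoffs, and confirm the lowest four by matrix staining before submitting samples.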